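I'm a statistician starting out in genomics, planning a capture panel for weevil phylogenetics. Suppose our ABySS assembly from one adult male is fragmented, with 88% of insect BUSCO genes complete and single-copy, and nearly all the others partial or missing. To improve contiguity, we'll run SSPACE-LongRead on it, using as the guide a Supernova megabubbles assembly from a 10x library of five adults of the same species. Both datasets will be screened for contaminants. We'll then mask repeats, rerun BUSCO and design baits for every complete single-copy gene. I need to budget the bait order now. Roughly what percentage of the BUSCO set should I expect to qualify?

Scaffolding normally joins gene fragments, so my starting guess would be 88% or slightly higher. But qualifying requires a gene to be both complete and single-copy, and it can drop off that list by appearing twice.

The ABySS assembly has almost no duplication, and contaminant screening makes foreign copies unlikely. The guide worries me more. Supernova's megabubbles output keeps alternative haplotype arms as separate sequences, and five diploid adults contribute up to ten haplotypes to an assembler expecting two. Many loci could therefore appear in several guide sequences.

Can that redundancy reach the final assembly? If the scaffolder used each ABySS contig exactly once, it could not, and I would mainly fear misjoins. However, SSPACE-LongRead treats guide sequences as long reads, and a contig linked to different neighbours can be handled as a repeat and placed more than once. Alternative haplotypes could mimic just that situation, causing a unique gene to be copied into several scaffolds. BUSCO would call it duplicated, exactly as it would a real paralogue. Ordinary repeat masking would not remove those extra scaffolds, and total completeness could rise while the single-copy fraction collapsed.

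The size of the loss is harder to infer. Unless the weevils are highly inbred, haplotype differences should extend across most of the genome, so I expect duplication could affect most genes. If completeness reaches about 90% and roughly three quarters of those genes become duplicated, only a little over 20% remain eligible.

For the pipeline as written, I would expect roughly 20% to qualify, with much more confidence in a large drop than in that exact figure. Since the loss would be artificial, I would choose targets from the original ABySS assembly instead and budget for about 88%.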